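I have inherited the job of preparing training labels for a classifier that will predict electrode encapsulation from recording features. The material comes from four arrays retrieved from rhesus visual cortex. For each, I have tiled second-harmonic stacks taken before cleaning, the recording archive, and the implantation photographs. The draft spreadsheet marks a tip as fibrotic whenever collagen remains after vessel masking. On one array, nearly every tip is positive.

These labels assume that the collagen surrounded the tips in life. But pia contains collagen too, and extraction can drape it over much of an array. Masking vessels leaves the membrane between them, so I could end up training a classifier on a removal artefact.

I need the unmasked stacks. I will trace vessels in the tip-facing view, locate the electrode grid on the pre-insertion photograph using the picture of the seated array, and superimpose the mirrored traces. If the branches coincide, at least some tissue is original pia. There is little evidence on how reliable this matching is, so I will check that sliding or turning the traces spoils the fit.

A match still leaves two histories: the tips never pierced the pia, or it moved over them later. Large spikes on those channels support penetration and displacement at removal, provided they persist late, since meningeal growth can lift an array. Poor recordings decide nothing.

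My labels will be pial, probably fibrotic, or unresolved. Pia will not count as fibrosis, though it may conceal some, and I will train with and without the unresolved electrodes.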